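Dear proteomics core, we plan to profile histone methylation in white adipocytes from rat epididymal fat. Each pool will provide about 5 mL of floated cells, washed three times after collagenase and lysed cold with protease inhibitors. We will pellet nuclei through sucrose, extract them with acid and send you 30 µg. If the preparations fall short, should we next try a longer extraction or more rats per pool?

Digestion by leftover collagenase-associated proteases is the usual suspect, but your washes and inhibitors make it unlikely.

We would look first at the purification that precedes your extraction. Whatever is discarded at an early stage is beyond the reach of later improvements, and the sacrifice buys little if the next stage removes the same contaminants.

Your nuclear step is meant to remove fat and cytoplasm. However, oil separates from an acid homogenate, and most nonbasic proteins precipitate in it. With human subcutaneous adipocytes, omitting nuclear isolation can double or triple protein recovery while leaving the extract about 60–70% histone. The evidence is limited and the loss unexplained, so for rats this is only a suspicion. If it holds, longer extraction would achieve little, and extra animals would be paying for an avoidable loss.

Try acid on whole cells next. Split one pool and process half your usual way. Drain the other half, add 0.33 M sulfuric acid, starting with one packed-cell volume, and immediately give it five Dounce strokes. Spin at 250 × g for 10 minutes and discard only the oil. Resuspend the pellet in the aqueous layer, rotate for 2 hours at 4°C, spin cold at 100,000 × g for an hour, and precipitate the supernatant with 25% trichloroacetic acid. Blot both extracts for H3 and H2B beside whole cells, loading equal cell equivalents, and switch if the direct extract recovers more and remains histone-rich on a Coomassie gel.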